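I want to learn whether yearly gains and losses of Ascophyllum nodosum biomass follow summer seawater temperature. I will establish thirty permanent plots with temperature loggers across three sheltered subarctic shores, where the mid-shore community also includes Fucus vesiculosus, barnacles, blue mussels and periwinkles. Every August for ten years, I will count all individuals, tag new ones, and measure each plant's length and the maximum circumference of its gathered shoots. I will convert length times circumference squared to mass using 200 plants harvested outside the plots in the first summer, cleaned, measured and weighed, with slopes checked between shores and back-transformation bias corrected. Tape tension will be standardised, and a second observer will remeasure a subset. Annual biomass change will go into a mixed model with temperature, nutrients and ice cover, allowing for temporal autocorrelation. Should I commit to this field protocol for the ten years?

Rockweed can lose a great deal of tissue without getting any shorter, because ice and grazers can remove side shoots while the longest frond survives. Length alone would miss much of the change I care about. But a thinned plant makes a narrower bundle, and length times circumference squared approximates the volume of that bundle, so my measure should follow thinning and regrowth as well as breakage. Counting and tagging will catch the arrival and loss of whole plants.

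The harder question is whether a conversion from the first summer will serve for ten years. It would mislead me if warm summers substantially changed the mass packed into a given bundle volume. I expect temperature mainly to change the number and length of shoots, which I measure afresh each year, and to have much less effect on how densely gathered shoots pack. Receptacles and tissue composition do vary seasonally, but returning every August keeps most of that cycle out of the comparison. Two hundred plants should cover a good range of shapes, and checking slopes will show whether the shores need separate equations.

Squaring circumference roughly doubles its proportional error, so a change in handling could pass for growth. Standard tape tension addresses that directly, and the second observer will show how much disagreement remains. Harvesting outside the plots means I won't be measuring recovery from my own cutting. The harvested plants get cleaned, however, and the tagged ones must be measured as I find them. Will they form a clean bundle in every one of ten summers? Fucus can be moved aside, but young blue mussels could settle among the shoots and fasten them together with byssus threads. Left in place, they would add girth that my equation squares and calls algae. Pulled apart, the shoots could break, so the census itself would cause losses. Settlement varies between years and may follow temperature, which means either error could imitate the relationship I am testing.

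That is too large a risk to build into a decade of work, and switching methods midway would break the series. From the first August I will record length and basal circumference, taken at a constant height a little above the holdfast, and leave any tangled canopy intact. I will calibrate those measurements on the 200 plants and check the resulting totals against harvested quadrats nearby. I expect to lose some sensitivity to thinning, and I accept that for a measurement I can repeat every year.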